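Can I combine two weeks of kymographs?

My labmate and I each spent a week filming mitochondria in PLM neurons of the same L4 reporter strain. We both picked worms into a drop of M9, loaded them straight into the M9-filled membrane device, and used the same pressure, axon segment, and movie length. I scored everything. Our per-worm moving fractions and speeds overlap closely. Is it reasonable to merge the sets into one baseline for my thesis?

Yes, merge them. Pooling goes wrong when some recordings involve a paralytic and others do not. With 3 mM levamisole, for example, roughly twice the proportion of mitochondria move, yet they travel outward more slowly. You both used just M9 and the same membrane settings, so your sets represent one condition.

Keep one moving fraction per worm, calculated as movers over total, and give the mean and confidence interval across all worms. Summarize anterograde and retrograde speeds separately, and describe the device in your methods.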